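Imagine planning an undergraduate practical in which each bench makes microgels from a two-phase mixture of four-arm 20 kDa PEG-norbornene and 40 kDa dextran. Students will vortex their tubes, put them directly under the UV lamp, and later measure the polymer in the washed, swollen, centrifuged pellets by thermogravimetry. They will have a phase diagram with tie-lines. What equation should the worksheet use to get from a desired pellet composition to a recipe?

Begin with what is measured. Pellet content is w = 100 × (mass lost at about 350–425 °C)/(wet mass). The denominator includes water within and between the swollen particles.

A tie-line describes something else, namely the two liquids at equilibrium. If its PEG-rich endpoint fixed w, every recipe along that line would yield the same pellet. With immediate curing, however, such recipes can yield quite different pellets, while different endpoints can yield similar ones.

The working relation is empirical, and its mechanism is unsettled: w rises linearly with overall PEG concentration, P. Thus w = a + bP. For a low and a high batch, subtraction gives

b = (w₂ − w₁)/(P₂ − P₁), and a = w₁ − bP₁.

Doubling P multiplies w by only about 1.5, so the intercept must stay. Rearranging gives

P = (desired w − a)/b.

For benches to share these constants, they need identical chemistry, packing and timing. Queuing for the lamp can raise w, so students should vortex only when it is free. Assign two-phase recipes across 2.2–5.3 wt% PEG, fit the class line, and have everyone solve for P.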